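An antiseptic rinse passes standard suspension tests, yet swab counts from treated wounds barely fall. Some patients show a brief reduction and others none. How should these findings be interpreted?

The likeliest explanation is that the rinse kills free cells but fails under wound conditions. A brief reduction suggests surface kill followed by regrowth from biofilm or deeper tissue. No reduction suggests inactivation or poor contact, although swab variability can mimic either pattern.

- Biofilm and slough shelter bacteria. Test against a mature biofilm, and debride before rinsing where appropriate.
- Exudate consumes many antiseptics. Repeat the suspension test in 50% serum, and clean wounds first if activity falls. Standard low albumin tests can flatter chlorine rinses, probably because exudate peptides consume chlorine more readily. For these, also approximate acute exudate with final concentrations of 2 g/L peptone and 0.3 g/L albumin.
- Contact may be too short. Test the actual bedside exposure, and consider a 10 to 15 minute soak if the label allows.

Start with the serum test at the bedside contact time. Then take Levine swabs into validated neutralizer before, immediately after and 24 hours after treatment to separate failed kill from rebound.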